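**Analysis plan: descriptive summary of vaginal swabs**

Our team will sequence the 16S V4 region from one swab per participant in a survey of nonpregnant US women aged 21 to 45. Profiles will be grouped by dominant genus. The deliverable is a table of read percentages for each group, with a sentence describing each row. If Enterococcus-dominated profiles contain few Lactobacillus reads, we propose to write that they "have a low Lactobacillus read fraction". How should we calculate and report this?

A hasty summary would go wrong if it turned few Lactobacillus reads into a claim about a Gram stain. Communities dominated by Enterococcus or Staphylococcus often receive Nugent scores of 0–3, despite the intermediate score that absent lactobacilli would imply. That matters whenever a score is inferred from a profile, or a profile from a score. Our table and its sentences describe only reads, so we will use an ordinary descriptive analysis.

1. We will filter reads for quality, remove chimeras and assign taxonomy with the same pipeline and reference database for all samples. We will inspect extraction blanks for contamination and exclude samples below a depth threshold fixed in advance.

2. For each sample, we will divide the reads assigned to each genus by the total retained bacterial reads. The Lactobacillus percentage is thus 100 times the Lactobacillus count divided by that total.

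3. We will call a genus dominant when it accounts for more than half of the reads. Samples without such a genus will form a mixed group, and each dominant genus will have its own row.

4. For every row, we will give the number of women and the median and interquartile range of the Lactobacillus percentage. Very small groups will have their individual values listed instead.

5. We will head the column "Percentage of bacterial 16S reads" and state the primers, database and dominance threshold beneath the table, so that readers can see exactly what was measured.

6. We will check each descriptive sentence against its row and quote the median beside any use of "low" or "high".

The proposed sentence follows directly from these calculations, and paired slides are not needed to support it. If the Enterococcus row shows a small Lactobacillus percentage, we will report that these profiles have a low Lactobacillus read fraction, exactly as drafted.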